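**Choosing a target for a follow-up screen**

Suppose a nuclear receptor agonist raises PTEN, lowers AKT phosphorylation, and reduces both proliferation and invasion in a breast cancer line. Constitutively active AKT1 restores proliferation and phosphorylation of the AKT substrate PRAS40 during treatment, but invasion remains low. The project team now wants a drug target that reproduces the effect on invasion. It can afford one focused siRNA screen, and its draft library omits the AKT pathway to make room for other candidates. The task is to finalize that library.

A screen cannot find a target that has been left out, so the exclusion of AKT must be settled first. PTEN reduces activation of all three AKT isoforms, and the construct replaces only one. If AKT1 supports proliferation while a relative supports invasion, this is exactly the rescue one would expect. PRAS40 offers no reassurance, because the isoforms share that substrate. More replicates would not separate the explanations either.

Before ordering the library, take five steps.

1. Measure which of AKT1, AKT2 and AKT3 the line expresses, and determine which lose activity with the agonist.
2. Treat cells with two distinct pan-AKT inhibitors, one at a time and without agonist. Confirm inhibition through substrate phosphorylation. If both reduce invasion, another isoform becomes a strong candidate. Account for viable cell number so that slower growth is not scored as weaker invasion.
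3. Knock down the receptor and PTEN, each in turn, during agonist treatment. A smaller effect on invasion places it downstream of them. This alone does not implicate AKT, since PTEN affects other proteins too.
4. Deplete each AKT isoform separately, confirm that its relatives remain, and measure proliferation and invasion side by side. This is the most informative step, because divided roles predict that the two outputs will follow different isoforms. If single knockdowns do nothing, combine them to test redundancy.
5. Express an active form of the implicated isoform during treatment. Knockdown shows that invasion needs that kinase, whereas rescue tests whether its inhibition explains the agonist's effect.

If steps two through four agree, make that isoform the lead target, and describe its role as probable until the rescue succeeds. The screen may then be unnecessary. If verified pan-AKT inhibition leaves invasion intact, or restoring all relevant isoforms fails, spend the screen on other pathways. If the order cannot wait, include each isoform individually and in combination. Assignments published for other lines cannot replace these tests, because isoform roles vary between cells.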